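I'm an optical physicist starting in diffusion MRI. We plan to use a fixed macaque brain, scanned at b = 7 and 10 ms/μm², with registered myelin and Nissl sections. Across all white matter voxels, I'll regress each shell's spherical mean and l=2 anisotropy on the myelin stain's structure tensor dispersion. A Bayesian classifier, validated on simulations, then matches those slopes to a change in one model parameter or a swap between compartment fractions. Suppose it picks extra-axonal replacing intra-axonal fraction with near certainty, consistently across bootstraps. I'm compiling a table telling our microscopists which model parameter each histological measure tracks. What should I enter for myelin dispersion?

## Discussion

What should dispersion do to the signal? It spreads the same fibres over more directions. That lowers the l=2 anisotropy. It leaves the spherical mean unchanged, because averaging over directions removes the orientation distribution.

Why would the classifier choose a fraction swap, then? At these b values, the spherical mean is weighted towards water inside axons. Replacing that water with extra-axonal water lowers both the mean and the l=2 term. So the verdict probably means that the spherical mean falls as histological dispersion rises. Pure dispersion cannot do that.

Could fixation explain it? Fixation lowers diffusivity, but high b values are the usual compensation. Could registration error or the two-dimensional sections? Both blur the relationship, and I would mainly expect weaker slopes.

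What else changes across all white matter? This worries me more. Coherent tracts such as the corpus callosum tend to be tightly packed. Dispersed regions often lie near cortex, where axon fraction can be lower and grey matter shares the voxel. A regression on dispersion alone inherits those differences. Its slopes can therefore reflect two parameters changing together. Yet the classifier must choose one change, and the dispersion candidate cannot explain any slope in the mean.

Does near certainty rescue the result? No, it only ranks the candidates offered. Simulations of single changes do not test this mixture. Bootstraps repeat the same anatomical confounding.

I would enter fibre orientation dispersion, marked as expected on physical grounds and not confirmed by this analysis. I think the swap most likely reflects axon packing that varies alongside dispersion, so I would not tell the microscopists that their measure tracks compartment fractions. Before finalising the row, repeat the regression with myelin and Nissl stain area fractions as covariates. If the spherical mean slope shrinks towards zero while the l=2 slope survives, the entry is supported.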